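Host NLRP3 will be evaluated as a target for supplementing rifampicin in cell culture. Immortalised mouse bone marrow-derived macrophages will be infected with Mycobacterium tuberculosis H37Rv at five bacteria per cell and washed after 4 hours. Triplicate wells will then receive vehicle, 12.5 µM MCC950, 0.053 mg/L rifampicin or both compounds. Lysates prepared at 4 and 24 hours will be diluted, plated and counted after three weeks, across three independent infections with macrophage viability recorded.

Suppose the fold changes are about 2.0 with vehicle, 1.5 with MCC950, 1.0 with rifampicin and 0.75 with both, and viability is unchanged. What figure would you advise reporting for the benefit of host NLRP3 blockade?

Let's start with the ratios. MCC950 alone gives 1.5/2.0, or 0.75, and on top of rifampicin it gives 0.75/1.0, also 0.75. Before crediting the host, we should check what this kind of experiment assumes.

MCC950 was characterised largely in macrophages with a working NLRP3 inflammasome, so our cells need that machinery. Some lines, notably RAW264.7, lack the adaptor ASC, but immortalised bone marrow-derived macrophages generally retain the pathway, and H37Rv can activate it. Our 12.5 µM dose is ample for inhibition.

Using it as a host probe also assumes that it leaves the bacteria alone. To explain our result directly, it would have to remove about 40% of net logarithmic growth, since one doubling becomes roughly 0.6. That would be real antimycobacterial activity at about 5 mg/L, which we have no particular reason to expect from this compound. I consider it unlikely, although a macrophage-free culture would check it cheaply and Nlrp3-deficient cells would confirm the target.

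Finally, plating lysates assumes that we recover bacteria from comparable cell layers. Losing a quarter of the infected macrophages could mimic the effect, but viability is unchanged. If anything, blocking pyroptosis would retain more infected cells and raise our counts.

We should report about 25% fewer viable intracellular bacteria at 24 hours with MCC950, or roughly 0.12 log10, both alone and when added to rifampicin, with an interval from the three infections. The combination's 62.5% reduction against vehicle includes the antibiotic's contribution, so it is not the host benefit. Rifampicin leaves 0.5 of the vehicle burden and MCC950 leaves 0.75, and their product, 0.375, matches the combination exactly. We therefore have a modest benefit from pharmacological NLRP3 blockade, consistent with independent effects and giving no evidence of synergy.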